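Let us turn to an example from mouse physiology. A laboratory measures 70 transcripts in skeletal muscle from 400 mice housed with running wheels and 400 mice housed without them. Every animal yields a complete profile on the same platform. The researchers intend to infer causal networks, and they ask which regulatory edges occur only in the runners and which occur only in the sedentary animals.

The standard approach is to bootstrap each group at full size and subtract edge frequencies, and its weakness appears when one group is much larger. That group reveals faint shared edges, which then pass for differences. In that case you choose by direction. You keep full-size bootstraps for edges unique to the larger group, since downsizing usually wastes too much signal, and you subsample the larger to match when seeking edges unique to the smaller.

But look at our numbers. There are 400 mice on each side. Neither group has a sample-size advantage, and there is nothing to cut down, so the standard approach is right.

Draw 400 animals with replacement from each group, fit both networks, and repeat many times. For each edge, find the fraction of fits in which it occurs. Runner minus sedentary ranks the runner-only edges, and the reverse subtraction ranks the sedentary-only edges. The same fits serve both questions. As always, these scores are heuristic, so set your cutoff using simulated networks with known differences.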